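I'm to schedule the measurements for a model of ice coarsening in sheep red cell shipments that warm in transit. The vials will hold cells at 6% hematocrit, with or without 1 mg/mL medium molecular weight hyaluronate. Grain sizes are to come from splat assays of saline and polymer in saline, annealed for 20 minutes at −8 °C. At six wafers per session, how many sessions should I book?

Before counting, I notice that the model's inputs come from a simpler material than the one it describes. Anything the components do only jointly will be missing from its predictions.

We would be omitting cells, and hyaluronate that seems inert in saline can inhibit recrystallization with sheep red cells present. That rests on slim evidence near 8% hematocrit, so at 6% I have to check. Otherwise the model could overpredict coarsening in treated vials and write off the polymer.

I need polymer plus cells and cells alone, as well as the two saline groups. I'll book three sessions, each an independent preparation containing the cell-free pair, a matched pair of washed cells at 6%, and a reference pair at 8%. The model will take its polymer effect from the grain size ratio of the 6% pair.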